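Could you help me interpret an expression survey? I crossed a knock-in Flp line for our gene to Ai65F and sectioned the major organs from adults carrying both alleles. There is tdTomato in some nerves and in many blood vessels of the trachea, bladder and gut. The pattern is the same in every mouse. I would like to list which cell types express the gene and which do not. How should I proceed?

Treat those vessels as probable background, because Ai65F can make tdTomato there reproducibly without Flp. Before proposing present or past expression, image each organ in reporter-only mice, matching reporter copies, staining and exposure. Evidence for this background is limited, so let your controls decide. Leave shared labeling off your list, and investigate labeling that requires the driver.

Before listing any cell type as negative, check unlabeled cells for transcript, tissue by tissue. One cross can report well in one place and miss most expressing cells in another.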